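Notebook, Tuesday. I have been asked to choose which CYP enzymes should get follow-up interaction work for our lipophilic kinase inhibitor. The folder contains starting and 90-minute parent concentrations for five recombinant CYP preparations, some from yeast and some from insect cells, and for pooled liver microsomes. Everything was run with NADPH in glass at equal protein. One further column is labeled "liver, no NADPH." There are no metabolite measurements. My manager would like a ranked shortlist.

Hydrophobic drugs can vanish from an incubation without being metabolized, and the amount can differ by tens of percentage points from one microsome preparation to another. Glass and equal protein do not guarantee otherwise.

That means my liver control speaks only for liver. If the yeast material loses more drug on its own, subtraction could put an inactive enzyme at the top of my list. If it loses less, I could discard an active one. Calling the ranking preliminary would not help, since an enzyme's whole signal might be false. Today I can send only parent recoveries for the recombinants, with their fractions metabolized marked undetermined.

I cannot apply a correction factor either. The evidence for this effect is slim, and adsorption is only a suspected cause. I need a rerun.

First, I will request replicates of every preparation with and without NADPH, a blank without microsomes, and non-expressing yeast and insect microsomes with NADPH to check the hosts.

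Second, I want parent measured at zero and at each later time, then checked against the dose. We should limit plastic and extract everything alike, since acetonitrile quenching may leave losses in place.

Third, I will calculate each preparation's percent depletion as 100 × (parent without NADPH − parent with NADPH) / starting parent. Anything inside replicate scatter stays unresolved.

Fourth, wherever background or noise rivals depletion, I will rely on products measured against authentic standards, after checking our stock for metabolite impurities. Percent conversion is 100 × summed background-corrected moles of metabolites / starting moles of parent. Missed or adsorbed products make that a minimum.

Fifth, I need early samples so that I compare rates only while product accumulates linearly.

Finally, I will compare products with depletion, flag large gaps as unexplained loss, and record measured and nominal concentrations. Then I can start on the shortlist.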